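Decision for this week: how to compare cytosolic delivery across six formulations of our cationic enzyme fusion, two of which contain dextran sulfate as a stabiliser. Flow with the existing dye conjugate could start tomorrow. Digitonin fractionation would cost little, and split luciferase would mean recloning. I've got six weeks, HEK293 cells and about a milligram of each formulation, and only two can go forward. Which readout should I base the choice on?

Base it on split luciferase. Flow counts endosomal and surface protein, so it could misrank your formulations. Dextran sulfate can block cell binding, but with protein in excess it may also form readily endocytosed aggregates, raising the signal even after trypsin without necessarily improving cytosolic delivery.

The catch is that tagging means remaking all six. Clone a HiBiT fusion now, allowing three weeks to purify and formulate while preparing LgBiT-expressing HEK293 cells. Compare three doses in live cells at about four hours, across three experiments, with viability alongside. Wash before reading, and test each formulation with LgBiT in lysate, since dextran sulfate may affect complementation. Check for aggregates by light scattering in assay medium.

Meanwhile, pilot digitonin fractionation on your existing material, blotting for the enzyme, GAPDH and a luminal marker such as cathepsin D. Use that instead if you can't reproduce the formulations or have no tagged protein by week three.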